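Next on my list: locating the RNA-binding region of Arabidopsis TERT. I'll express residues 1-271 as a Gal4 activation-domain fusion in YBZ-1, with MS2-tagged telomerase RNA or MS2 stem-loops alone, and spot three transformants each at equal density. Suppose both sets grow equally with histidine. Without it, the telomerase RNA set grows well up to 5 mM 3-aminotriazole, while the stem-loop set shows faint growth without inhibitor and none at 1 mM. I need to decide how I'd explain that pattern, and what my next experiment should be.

In YBZ-1, a LexA–MS2 coat protein fusion holds the tagged RNA at the HIS3 promoter, and a protein that binds the RNA brings in the activation domain. Since 3-aminotriazole competitively inhibits His3, the concentration tolerated roughly reflects reporter output.

If the TERT fusion activated the reporter by itself, the stem-loop set would resist the inhibitor too, because it contains the same fusion. It fails at 1 mM while the telomerase RNA set grows at 5 mM, so self-activation cannot explain the difference. Faint growth without inhibitor is ordinary HIS3 leakiness, and equal growth with histidine argues against unequal loading or toxicity.

I would read the pattern as evidence that residues 1–271 contain a region sufficient to bind telomerase RNA in this assay. Next I'll narrow it down with overlapping fragments, roughly 1–135, 70–205 and 135–271, on the same inhibitor series. I'll include 1–271 as the positive reference, the usual stem-loop and empty activation-domain controls, and a western blot to confirm that any negative fragments are expressed.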